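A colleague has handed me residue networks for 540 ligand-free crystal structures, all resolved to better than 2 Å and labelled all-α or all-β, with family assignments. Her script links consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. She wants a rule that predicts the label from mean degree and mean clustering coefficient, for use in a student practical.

My first question is what counts as a link, since that largely decides whether these averages can tell helices from sheets. They struggle when every Cα pair within 7–8.5 Å is joined, probably because both architectures then fill with triangles. Joining all heavy-atom contacts also leaves the classes mixed. With such networks I would have to rebuild, either searching the narrow Cα window near 5.5 Å or keeping only chemical interactions.

Her script already keeps only the chain and chemical interactions. Its hydrogen-bond limit, the setting that matters most, is 3.8 Å, comfortably inside the useful range of about 3.4–5.0 Å. There are no indiscriminate contacts to remove, so I will use the networks as they are and do the ordinary analysis.

1. For each protein, I will count links E and residues N and calculate mean degree, k = 2E/N.
2. For each residue with d neighbours and t links among them, I will calculate 2t/[d(d−1)], using zero when d is below two. The average over residues is C.
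3. I will set aside whole families for testing, so that close relatives cannot flatter the result.
4. I will fit a logistic regression of class on k and C using the remaining proteins. With these links, I expect the all-α proteins to lie higher on both measures.
5. I will apply the fitted rule to the reserved families and report accuracy for each class, because a pooled figure could conceal a weak one.

The handout should give the link definitions beside the coefficients, since the rule belongs to that construction. It should also say that mixed α+β and α/β proteins overlap both groups and cannot be assigned this way. Her set contains neither, so I can start fitting.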